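Neutron reflection is meant to reveal the layers in a soapy polymer film. Analysts usually fit one structure to samples containing different hydrogen isotopes. But material beneath the surface can go undetected in one sample, possibly because deuterium changes its assembly. Insisting on identical structures then risks distorting the fitted surface layer.

Plant virologists count the genomes founding an infection from how often two fluorescent colours share a cell. The colours can contribute unequally, for unknown reasons, and assuming equality makes the founders seem too few. Both calculations bend an estimate to protect a premise.

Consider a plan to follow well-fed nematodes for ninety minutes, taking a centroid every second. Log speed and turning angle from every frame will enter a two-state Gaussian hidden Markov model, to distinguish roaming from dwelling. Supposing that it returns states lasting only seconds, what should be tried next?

The protected premise here, like identical films or equal colours, looks harmless: extreme movements essentially never occur. When one does, the fit bends the only thing it can, the sequence of states. A frame that suits neither state may favour one thousands of times over, chopping a long bout into pieces. Taking logarithms does not prevent this.

The repair is to change the distribution. Student's t, with five degrees of freedom, limits any one frame's influence. During fitting, give the states a common covariance and hold the switching probability low, starting near 1/86,400 per frame. Exchange turning angle, which in worms mostly reflects reversals, for a simple reversal flag. Finally, include acceleration, because its correlation with speed helps to reveal dwelling.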